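Layer matching is meant to identify which stage of an artificial network most resembles a brain region responding to sounds. The winning layer can hold across listeners but change between scoring methods, since one method reweights network features and another doesn't. Consistency under a fixed condition can thus conceal strong dependence on that condition.

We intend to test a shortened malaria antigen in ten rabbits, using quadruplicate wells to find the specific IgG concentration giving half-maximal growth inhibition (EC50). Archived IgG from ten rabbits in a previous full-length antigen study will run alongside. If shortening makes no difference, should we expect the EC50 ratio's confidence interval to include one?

The parts correspond as follows.

- Listeners become rabbits, whose agreement narrows the interval.
- The scoring method becomes the cohort, fixed within each group.
- The winning layer becomes the apparently better antigen.

The interval may well exclude one, on either side. Small datasets show that identically vaccinated cohorts can differ two- to threefold in EC50. Unlike the metric effect, this has no known explanation.

It also cannot be checked by rescoring, or removed by reassaying the archive. Randomize a single batch among shortened antigen, full-length antigen and negative control, immunize them together, and compare those groups. Use archived IgG only diagnostically. Old versus repeated readings test for drift or damage, and if they match, archive versus fresh full-length IgG tests for cohort or lot effects.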